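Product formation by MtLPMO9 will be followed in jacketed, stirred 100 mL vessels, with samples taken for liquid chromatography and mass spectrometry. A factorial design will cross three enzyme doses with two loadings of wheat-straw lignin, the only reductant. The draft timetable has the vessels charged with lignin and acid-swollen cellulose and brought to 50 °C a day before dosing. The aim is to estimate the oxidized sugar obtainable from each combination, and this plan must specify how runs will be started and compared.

The timetable will be amended so that vessels warm up with only cellulose and buffer. Unsoaked lignin will go in with the enzyme, and that moment will define time zero. A day of contact between these two solids at 50 °C depresses the subsequent MtLPMO9 yield without anything leaving the mixture. If every vessel shared that history, the factorial analysis could not reveal the loss, and low yields would be blamed on the doses or materials.

Outcomes are not uniform across laboratories, so we will first test the draft timetable in our own vessels. At the middle enzyme dose and each lignin loading, three runs will use early charging and three will use simultaneous addition. Both arrangements will have enzyme-free blanks, with stirring, aeration and sampling times after dosing kept equal. A deficit in blank-corrected product beyond the variation between replicate vessels will show that early charging costs yield.

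Early charging will be reinstated only if it produces at least as much. Otherwise, dose and loading effects will be fitted entirely from runs started by simultaneous addition.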